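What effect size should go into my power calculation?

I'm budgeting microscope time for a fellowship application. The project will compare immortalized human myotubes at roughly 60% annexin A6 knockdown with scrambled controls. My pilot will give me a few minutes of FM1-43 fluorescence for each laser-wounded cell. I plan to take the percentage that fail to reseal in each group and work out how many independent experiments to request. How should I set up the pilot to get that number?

Settle the endpoint first, because a calculation based on clear dye failures may use too small an effect. Expect about half the knockdown traces to creep upward or flatten very high. Meanwhile, about two thirds of wounded knockdown cells detach within an hour, compared with around a tenth of controls. That applies to one line and one shRNA, and labs don't all get the same result, so take your planning numbers from your own pilot.

1. Compare fusion between groups. Limited evidence suggests that transducing before differentiation blocks myotube formation. If fusion suffers, transducing about 8 hours into differentiation works. Quantify knockdown by immunofluorescence, since blots include unfused myoblasts.
2. Use gridded glass, and log targets and unwounded neighbors in both groups.
3. Pick a dose most controls survive. A single 1.3-second two-photon scan of 1 square micrometer at 820 nm and 110 mW, in 2 mM calcium, works.
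4. Compare controls with and without calcium to start setting boundaries. Low plateaus are repaired, large continuing rises are unrepaired, and the others are undetermined.
5. Most importantly, return an hour after wounding and mark every logged cell attached or missing. Missing cells are results, so don't treat them as dropouts. Stain the remainder for viability.
6. Calculate knockdown minus control loss among wounded cells in each independent experiment. The mean and standard deviation of those differences feed a paired power calculation.

Be careful what you call this endpoint. Lost cells may have died unsealed, but weak adhesion or off-target effects are also possible. Check that the neighbors stay put and that unrepaired traces predict loss, and budget for a rescue or second shRNA.

If your traces split cleanly, you can plan around dye alone. If unwounded cells lift off or dead ones stay stuck, don't plan around attachment. If traces are ambiguous and the excess loss needs a wound, power the project on one-hour loss, and report viability and all three dye classes with it.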